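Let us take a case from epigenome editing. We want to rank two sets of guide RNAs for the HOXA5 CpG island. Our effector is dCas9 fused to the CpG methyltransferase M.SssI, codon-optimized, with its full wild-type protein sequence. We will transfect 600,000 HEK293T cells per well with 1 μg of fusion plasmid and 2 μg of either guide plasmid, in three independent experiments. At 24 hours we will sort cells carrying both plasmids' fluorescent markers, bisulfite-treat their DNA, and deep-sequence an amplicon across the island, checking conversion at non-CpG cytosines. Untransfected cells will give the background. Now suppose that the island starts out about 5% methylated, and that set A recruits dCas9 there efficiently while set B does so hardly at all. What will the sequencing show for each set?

M.SssI is a complete bacterial enzyme that finds and methylates CpGs without any partner. Fusing it to dCas9 raises its concentration near a guide's target, but leaves its own DNA binding and catalysis intact. We should therefore ask whether untargeted enzyme could methylate the island within our 24 hours. Here it very likely can. We have kept full wild-type activity, HEK293T cells express transfected plasmids strongly, and sorting selects well-transfected cells. Fusion molecules will far outnumber the few copies of HOXA5, and an accessible CpG island is a good substrate.

We should thus expect methylation well above 5% with both sets, along with methylation elsewhere in the genome. Set A may add something near its binding sites, though bound dCas9 also shields the CpGs beneath it, so we cannot trust any difference to rank the guides. Untransfected cells lack the enzyme and will miss this background, while the conversion check will look normal.

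To rank the sets, we should use a weakened variant such as Q147L, include a non-targeting guide, and sequence an unrelated unmethylated island.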